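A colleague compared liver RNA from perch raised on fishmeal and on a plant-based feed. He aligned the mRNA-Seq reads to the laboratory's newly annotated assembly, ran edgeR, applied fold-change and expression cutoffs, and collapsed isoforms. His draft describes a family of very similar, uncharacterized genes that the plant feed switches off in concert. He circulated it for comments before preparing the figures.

The draft needs to establish what these sequences are. Near-identical, unnamed models that move together may be ribosomal DNA annotated as genes, as happens in soybean Wm82.a2. One difference in residual rRNA would then be counted many times. His cutoffs cannot exclude this, since such signals can be strong and reproducible, and collapsing isoforms leaves separate loci intact. Whether this assembly has the problem is unknown, but it is quick to check.

He should compare every transcript with fish nuclear and mitochondrial rRNAs, marking matches from about 90% identity over 100 bases. He should then obtain f, each library's rRNA reads over total reads. If the family matches rRNA and its change relative to mRNA approximates the ratio of f/(1−f) between diets, it represents a single rRNA difference.

In that case, he should drop the marked rows, retain ribosomal protein genes, rerun edgeR from normalization onward, and present both sets of up and down totals. Attributing the rRNA difference to feed would take a separate measurement on unselected RNA.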